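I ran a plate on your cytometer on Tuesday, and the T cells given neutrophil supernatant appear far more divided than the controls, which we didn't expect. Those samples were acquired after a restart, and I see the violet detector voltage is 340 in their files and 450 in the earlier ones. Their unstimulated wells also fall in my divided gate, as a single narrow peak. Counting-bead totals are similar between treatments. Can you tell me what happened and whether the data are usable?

The extra division is almost certainly an artefact of the lower violet voltage, probably because the restart loaded different settings. At 340, every cell's proliferation dye reads dimmer, so even undivided cells land in your divided gate. Your single narrow unstimulated peak and similar bead-based totals both fit this.

The data are probably usable, although voltage cannot be changed after acquisition.

1. Split the files by voltage and set each group's undivided gate on its own unstimulated wells, matched for treatment.
2. Check that the dimmest generations at 340 remain clear of background. If so, refit the peaks and compare division indices. If they merge with background, report only the percentage divided and bead-normalised counts.
3. Check whether other voltages changed, and correct any compensation involving violet using single stains acquired at the matching settings.
4. Compare treatments on the new gates rather than on raw fluorescence. I expect the apparent enhancement to largely disappear.

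Because treatment and settings changed together, confirm any remaining difference before relying on it. If you have fixed cells left, rerun both groups at 450. Otherwise, repeat the plate with treatments interleaved.

Next time, save your settings and keep a spare tube of labelled, unstimulated cells to run after any restart, checking that its peak returns to the same position.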